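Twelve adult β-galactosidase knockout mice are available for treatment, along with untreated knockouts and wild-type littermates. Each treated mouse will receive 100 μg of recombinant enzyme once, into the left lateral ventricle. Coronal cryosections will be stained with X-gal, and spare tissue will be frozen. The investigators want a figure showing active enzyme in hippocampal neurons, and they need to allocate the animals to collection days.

A neuron turns blue only when it holds enough active enzyme to make visible product from X-gal. Its content at collection is whatever has arrived minus whatever has been lost, and the schedule follows from these two terms.

Arrival sets the lower limit. Enzyme must leave the ventricle, cross tissue and accumulate in the cell. Fluid turnover, uptake in culture and bulk brain distribution all suggest that a day is enough, but none measures that whole journey. Staining remains largely perivascular through the first day and appears in hippocampal neurons at around two days. Slow transport through tissue is a possible but untested explanation.

Loss sets the price of waiting. Activity halves with each intracellular half-life H, so the fraction left after time t is 2^(−t/H). Taking the fibroblast value of about nine days gives 2^(−2/9), or 86%, after two days and 2^(−4/9), or 73%, after four. Neurons may differ, but waiting probably costs a quarter or so of the activity, whereas hurrying can cost the entire neuronal signal. The procedure is therefore as follows.

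1. Collect the main group, say eight mice, at 48 hours.
2. Collect the other four at 72 to 96 hours, an extrapolation that covers slower arrival. First-day animals are worthwhile only for studying route or onset.
3. Score CA3 and other neuronal layers apart from vessels, taking the expected pattern from wild types and background from untreated knockouts.
4. If vessels alone stain, sample later before altering the dose or declaring failure.
5. Run a Western blot on the spare tissue. Mostly mature enzyme, about 20 kDa below the precursor, supports lysosomal arrival without identifying the cell type.

The arrival estimate rests on limited qualitative evidence and fixes neither peak nor duration. A different enzyme, species or route needs its own pilot over several days.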